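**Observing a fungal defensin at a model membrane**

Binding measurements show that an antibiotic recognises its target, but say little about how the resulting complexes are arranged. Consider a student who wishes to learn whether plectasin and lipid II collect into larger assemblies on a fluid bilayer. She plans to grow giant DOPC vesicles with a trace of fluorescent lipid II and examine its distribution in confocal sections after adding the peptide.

Most people would begin with the conventional probe, in which NBD is attached to the lysine of the peptide stem. The choice seems sound, because this side chain moves freely in the bound state and is dispensable for binding. Nevertheless, the probe displays no clusters with plectasin, and the student would overlook real assembly. Placing the dye on the lipid tail makes the clusters visible.

Two explanations are possible, and neither has been demonstrated. The backbone of the first three stem residues is rigid in the complex, suggesting a contact through which the dye could impair binding or assembly. Alternatively, intact assemblies could dim the fluorescence.

The decisive step is therefore to commission lipid II bearing NBD at the far end of its isoprenyl tail. Incorporate it into the DOPC vesicles at 0.4 mol%. Expose one sample to 1 µM plectasin and retain a second without peptide. Record both under the same conditions, and take patches specific to the treated sample as evidence of clustering.

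Next, establish that the peptide itself assembles. The images follow a modified lipid, which need not behave exactly as the native one does, so this stage uses no dye. Atomic force microscopy of membranes containing 1% lipid II is one route. The other is signal-enhanced solid-state NMR at 0.5 mol% lipid II, using an equimolar mixture of two plectasin preparations, one labelled with nitrogen-15 and the other with carbon-13. Because the labels reside on different molecules, contacts between them reveal neighbouring peptides.

Each route calls for specialist equipment. Choose whichever is accessible, include membranes lacking lipid II, and base the conclusion on that measurement together with the tail-probe images.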